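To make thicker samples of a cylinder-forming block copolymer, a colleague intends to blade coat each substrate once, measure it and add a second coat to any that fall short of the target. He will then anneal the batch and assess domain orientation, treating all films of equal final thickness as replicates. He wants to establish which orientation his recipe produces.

Equal thickness does not ensure that these are replicates. In PS-b-PMMA on neutral substrates, using two coats instead of one turns PMMA cylinders from random to vertical, and inverse cylinders from vertical to horizontal, despite long annealing. Whether his recipe behaves that way needs checking. He should prepare a few films by each route at the same measured thickness, anneal them together and compare cross-sections. If they match, he can top up films for this recipe. If they consistently differ, he should make every sample with the coat count that gives the orientation he wants.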